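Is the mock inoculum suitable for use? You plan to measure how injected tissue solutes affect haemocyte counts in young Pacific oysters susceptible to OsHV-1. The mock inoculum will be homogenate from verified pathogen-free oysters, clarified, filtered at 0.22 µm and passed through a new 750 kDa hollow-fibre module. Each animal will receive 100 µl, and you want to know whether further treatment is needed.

Check the source of the feed. Trouble arises when the homogenate contains OsHV-1. Around 5% of the genomes then cross a 750 kDa module, and the resulting permeate kills susceptible oysters on injection. That retention is adequate for concentrating virus, where you choose by recovery, but it ruins a negative control. With infected donors, you would try 750 kDa followed by 500 kDa and verify the permeate from full-strength feed by qPCR and injection.

Here the donors are verified pathogen-free and the module is new. There is no OsHV-1 in the feed to cross the membrane, so a second stage and a clearance assay would add nothing.

Flush the module as its manufacturer directs, collect the permeate in a sterile tube, and keep it cold and apart from any infected material. Include the usual seawater-injected group to distinguish the response to tissue solutes from the response to the needle. Use the single-pass permeate as your mock inoculum, at 100 µl per oyster.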